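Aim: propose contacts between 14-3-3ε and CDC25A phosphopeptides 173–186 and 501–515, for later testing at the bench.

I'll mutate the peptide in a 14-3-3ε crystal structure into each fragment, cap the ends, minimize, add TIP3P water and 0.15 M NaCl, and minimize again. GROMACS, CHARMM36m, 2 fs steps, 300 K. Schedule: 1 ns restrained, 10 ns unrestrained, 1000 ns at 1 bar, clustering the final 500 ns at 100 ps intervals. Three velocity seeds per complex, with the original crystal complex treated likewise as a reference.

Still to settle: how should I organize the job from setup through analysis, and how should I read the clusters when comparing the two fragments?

If my contacts failed at the bench despite agreeing seeds and a stable reference, I would suspect peptide building. The seeds share one starting pose, and the reference never undergoes mutation. A wrong register or missing phosphate would be fatal but is easily prevented by aligning pSer178 and pThr507 with the crystal phosphoresidue and checking their dianionic topologies. Trapped flanks are likelier, since residues extending beyond the template must be guessed. That could distort terminal contacts, but probably not the anchored core, so I would vary the starting tails.

I would script one pipeline for all nine runs, with separate stages for building, solvation and neutralization, minimization, equilibration, production and analysis. After correcting periodic boundaries, I would fit on the protein's groove helices and cluster peptide coordinates without refitting, pooling about 15,000 frames per complex with seed labels retained.

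I would cluster each fragment separately, using the same cutoff and equivalent backbone positions around the phosphate, then compare contact occupancies. Populations describe sampled bound poses and cannot rank affinity. I expect both phosphates to hold the conserved Lys, Arg, Arg and Tyr pocket, and would choose fragment-specific contacts recurring across seeds for mutagenesis, treating single-seed clusters as tentative.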